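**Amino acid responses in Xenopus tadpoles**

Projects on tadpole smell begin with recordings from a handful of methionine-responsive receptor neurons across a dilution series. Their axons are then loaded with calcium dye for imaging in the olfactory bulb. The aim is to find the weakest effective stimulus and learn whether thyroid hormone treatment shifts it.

Image below the lowest concentration that detectably drives spikes.

1. Label densely and measure each glomerulus whole. Combining N similarly tuned axons improves signal-to-noise by up to √N, which can overcome optical noise and expose responses that a few averaged recordings miss.
2. Average repeats per tadpole, and confirm that responses surpass vehicle and climb with concentration. This gain is not established in tadpoles.
3. Read hormone effects alongside firing dose-response curves. Terminals regulate their own calcium, so neither changed nor unchanged fluorescence settles receptor sensitivity.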